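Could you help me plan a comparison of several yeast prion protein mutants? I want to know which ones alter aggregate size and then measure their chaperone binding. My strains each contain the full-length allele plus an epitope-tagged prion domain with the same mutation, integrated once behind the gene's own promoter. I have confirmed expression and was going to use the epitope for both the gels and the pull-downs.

Start by setting those strains aside and obtaining versions without the tagged domain. That fragment becomes part of the aggregates and can make a mutant look normal, despite all three precautions in your design. Masking is known only from a narrow case, but you can't tell beforehand which of your mutants might be affected.

Compare each tracer-free mutant with wild type by semi-denaturing agarose electrophoresis, matching protein levels and using an antibody against the protein itself. Draw your size conclusions from these lanes.

For pull-downs, make tagged full-length copies carrying each mutation. Run them beside the tracer-free strains, and proceed only where the direction and approximate extent of the difference survive.

Then express binding as co-captured chaperone / [captured prion protein × (1 − s)]. For Sup35, the soluble fraction s is the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C, divided by that after 100°C.

If a mutant looks normal and you can test it only with the fragment, state that condition and leave its own effect unresolved.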